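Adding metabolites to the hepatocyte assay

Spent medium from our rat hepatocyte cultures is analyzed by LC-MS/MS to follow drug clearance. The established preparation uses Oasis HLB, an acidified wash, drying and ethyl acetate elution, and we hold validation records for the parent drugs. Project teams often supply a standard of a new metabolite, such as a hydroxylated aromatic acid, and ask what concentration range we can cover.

1. Provisionally allow for only about a tenth of a phenolic acid to be recovered. This preparation can nearly eliminate some such compounds while the parents recover fully. That estimate rests on sparse urine data, so measure it in medium.
2. Test all analytes on both HLB and Bond Elut Plexa, because Plexa can rescue phenolic acids but lose polar neutrals. For each, run blanks and triplicates spiked before and after extraction.
3. Calculate recovery as 100 × before area / after area. Both sets contain matrix, so the ratio isolates extraction loss.
4. Assay the flow-through, wash and a subsequent methanol elution. The first two reveal poor retention, and the third reveals incomplete release.
5. Correct major losses by switching sorbent or testing another eluent, because heavier spiking cannot help culture samples. Give any remaining weak performer its own labeled standard.
6. Strengthen the wash in five-point methanol increments, stopping before losses begin, to remove more background.
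7. Set the range last, using low-level precision and recovery × matrix factor (after area / solvent standard area), because suppression also costs signal.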